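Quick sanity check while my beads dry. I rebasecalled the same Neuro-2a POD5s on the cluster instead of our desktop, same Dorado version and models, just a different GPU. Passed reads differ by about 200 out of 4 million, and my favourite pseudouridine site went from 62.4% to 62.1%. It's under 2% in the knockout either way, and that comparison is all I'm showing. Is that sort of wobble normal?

Yes, that's normal. Different GPUs do floating point arithmetic slightly differently, which nudges a few borderline reads and calls across the thresholds. A shift of 0.3 percentage points doesn't touch a result of about 62% versus under 2%. Use the same machine's output for both wild type and knockout, note the Dorado version, models and GPU in your methods, and get back to your beads before they overdry.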